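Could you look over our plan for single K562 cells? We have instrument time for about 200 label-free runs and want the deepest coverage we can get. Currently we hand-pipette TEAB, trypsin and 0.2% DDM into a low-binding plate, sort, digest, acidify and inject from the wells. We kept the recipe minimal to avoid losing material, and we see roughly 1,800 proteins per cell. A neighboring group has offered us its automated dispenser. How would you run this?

The main change I would make is to put DTT in your mix while continuing to leave out alkylation. Without a reductant, cysteines oxidize or stay paired, and you forfeit their peptides. DTT protects them during digestion, and acid takes over afterward. That may bring close to 20% more precursors and somewhat under 10% more proteins. Outcomes are inconsistent across laboratories, so spend some runs confirming it, and treat these amounts as starting values.

1. On the day, combine 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM. The two proteases together miss fewer sites. This much DDM can sustain recovery, whereas large amounts collect in the LC.
2. Dispense 1 µL per well and sort in one cell. Precoating is unnecessary. Accept the dispenser, and automate incubation too if possible, since automation can improve cleavage and depth beyond what recipe changes achieve.
3. Hold the plate at 50 °C for two hours, guarding against evaporation.
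4. Without delay, add 3 µL of 0.5% TFA to reach roughly pH 2. Inject from the chilled plate, and avoid long storage, for which stability is unproven.
5. Set cysteine to unmodified in the search. Default carbamidomethylation assigns the wrong mass to every recovered cysteine peptide.
6. Make your first plate a comparison of 0, 0.5, 1 and 2 mM DTT, using cells of equal size and a randomized queue. Exclude match-between-runs and multi-cell references, which blur differences.
7. Continue with the lowest concentration where cysteine precursors level off, provided total identifications and cleavage do not suffer.

If no cysteine peptides appear, inspect the search settings first and the age of the DTT second. If they dwindle in later injections, look at acidity and time in the autosampler. Should your plans change, alkylate any samples headed back to neutral or basic pH, and leave out DTT if you want native disulfides.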